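Melting analysis is meant to reveal which alleles an individual carries, from the way a short PCR product comes apart on heating. A variant hidden under one primer can make a carrier of two alleles look like a carrier of one, probably because the mismatched chromosome enters amplification late.

Species-specific RNA probes are meant to count related malaria parasites in tissue. A probe can pass its controls and still leave parasites unstained, possibly because folding conceals its target. When the counts become percentages, the better-stained species is credited with too much.

The chemistry differs, but each method detects the members of a mixture unequally and then presents what it detected as the whole.

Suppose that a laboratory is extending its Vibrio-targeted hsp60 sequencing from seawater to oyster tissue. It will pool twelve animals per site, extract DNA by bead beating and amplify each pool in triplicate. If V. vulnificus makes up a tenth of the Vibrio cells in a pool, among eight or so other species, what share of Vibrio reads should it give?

The species correspond to the alleles or parasites, and extraction and priming decide how well each is seen. Since read shares must total 100%, a favoured species will seem to be a larger part of the oyster's flora than it is, in all three replicates.

Which species are favoured has to be learned empirically. In simple cell mixtures, on thin evidence, V. vulnificus and V. cholerae read high, a tenth of cells yielding a fifth to a quarter of reads. Both have hsp60 on each chromosome, a possible contributor along with primer affinity. Suspect a similar excess in oysters, although different extraction, strains and neighbours could alter or reverse it.

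To find out, add even and uneven mixtures of counted cells to oyster homogenate with negligible Vibrio background, and process them as samples. From the even mixture, obtain e = read share / cell share for each species. Divide each read share by its e, and scale the results to sum to one. This should recover the uneven mixtures before it is applied to the survey.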